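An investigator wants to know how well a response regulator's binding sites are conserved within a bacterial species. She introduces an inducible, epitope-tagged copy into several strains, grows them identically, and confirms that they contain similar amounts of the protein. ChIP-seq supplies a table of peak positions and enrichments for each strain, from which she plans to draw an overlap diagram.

A quick overlap could label shared sites as unique. Enrichment follows occupancy, occupancy often depends on phosphorylation, and phosphorylation can differ about fivefold at equal abundance. Because phosphorylation can favor some sites and disfavor others, any list may be incomplete, and its length cannot measure activity. Extra induction can reveal sites but also add background. It follows that every strain needs both low and roughly fourfold higher dosing, with Phos-tag measurements. Compare each site across doses and phosphorylation levels, separating promoter from non-promoter peaks. Laboratories' findings disagree, so check which sites move in a kinase-deficient mutant.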